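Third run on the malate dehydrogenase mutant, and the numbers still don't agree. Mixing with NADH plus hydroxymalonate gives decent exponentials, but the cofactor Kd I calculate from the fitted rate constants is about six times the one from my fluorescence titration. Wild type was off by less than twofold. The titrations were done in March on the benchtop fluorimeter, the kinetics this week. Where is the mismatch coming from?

My best bet is that the two experiments measure different constants. With hydroxymalonate present, the rates combine NADH binding, inhibitor binding and loop closure, so intercept divided by slope need not equal the titration Kd, even with good exponentials. A mutation that changes closure could widen a gap that was small in wild type.

I'd consider the causes in this order:

1. The model is too simple. If the kinetics report initial binding while the titration includes a subsequent tightening step, the kinetic Kd comes out weaker, as yours does. Record longer traces to look for a slow phase, and fit all concentrations globally. Trapping by hydroxymalonate alone should make binding look tighter.
2. The conditions or samples differ. A marginally stable mutant may be more sensitive to temperature, pH or storage since March. Measure the temperature in both cells, spin the enzyme, and make fresh NADH, checking it at 340 nm (6,220 per molar per cm).
3. The off-rate is poorly determined. A small extrapolated intercept can easily be severalfold wrong. Check its confidence interval and keep NADH in at least fivefold, preferably tenfold, excess over sites.
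4. The titration is biased. Inner filtering flattens the curve early and makes binding look tighter. Subtract an NADH blank, correct absorbances above about 0.05, and use the quadratic binding equation.

Rather than a fourth identical run, spend an afternoon titrating this week's enzyme with and without hydroxymalonate, then shoot the same solutions against five or six NADH concentrations without inhibitor. Include wild type. If the matching titration has moved since March, suspect the sample or conditions. If the NADH-only kinetics and titration agree, the coupled steps caused the gap.

If they still disagree, or binding is too fast to follow, measure the off-rate directly by displacing bound NADH with excess NAD+, doubling the competitor to confirm the rate holds. Meanwhile, report the fresh titration as the Kd and label the kinetic value apparent.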